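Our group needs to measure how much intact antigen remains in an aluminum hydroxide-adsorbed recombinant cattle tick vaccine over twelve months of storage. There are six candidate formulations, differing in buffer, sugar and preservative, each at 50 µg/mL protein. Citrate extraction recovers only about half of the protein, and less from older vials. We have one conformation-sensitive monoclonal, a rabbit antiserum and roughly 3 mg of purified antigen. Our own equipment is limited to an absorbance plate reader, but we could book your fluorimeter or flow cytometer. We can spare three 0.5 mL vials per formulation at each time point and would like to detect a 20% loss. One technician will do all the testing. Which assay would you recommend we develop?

I'd develop a competition ELISA on the whole vaccine using your monoclonal. It needs only your plate reader and avoids extraction, whose falling recovery would look like antigen loss.

1. Confirm that the monoclonal distinguishes intact from damaged antigen on alum, using heated vaccine and reduced, alkylated antigen.
2. Coat plates at about 1 µg/mL, or 10 µg per plate, and choose a limiting antibody concentration giving an OD of 1 to 1.5.
3. Resuspend each vial thoroughly and make eight twofold dilutions, starting near 10 µg/mL. Use a diluent with 1% BSA to block the alum, and avoid phosphate, which can desorb antigen.
4. Add antibody and mix for two hours at room temperature or overnight at 4 °C. Spin out the alum, transfer the supernatant to the coated plate, and detect with anti-mouse HRP.
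5. Calculate relative potency from parallel four-parameter curves, with a standard on every plate. Store purified antigen in single-use aliquots at −80 °C and adsorb it freshly by a fixed procedure. Never freeze the adsorbed material.

Before starting, test each formulation's placebo alone and with standard added. Preservative carried into the plate, particularly thimerosal, can lower the maximum signal and change the slope, mimicking extra antigen. If the unstressed curves coincide, one standard will do. Otherwise, read each formulation against a fresh standard of identical composition, adding preservative at a fixed time before testing, since dividing by time zero may not cancel the bias. This approach is unproven for long studies, so check for 80 to 120% recovery of known dilutions. Include a preservative-free control too, because matching hides immediate damage. Follow each formulation against its own time zero, measured especially well since every comparison depends on it.

Test the three vials on separate days at 0, 1, 3, 6, 9 and 12 months. A CV of about 10% or better between runs should reveal a 20% loss across the trend, though a single time point may be borderline. Check this with mixtures of 80% intact and 20% denatured vaccine, and reserve one antibody lot for the year.

If matching doesn't resolve interference or precision is poor, stain the washed alum particles with the monoclonal and a fluorescent secondary, then use our fluorimeter. Flow cytometry also works, but particle aggregation complicates it. The rabbit serum is best used to check whether antigen is still present when the monoclonal signal falls.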